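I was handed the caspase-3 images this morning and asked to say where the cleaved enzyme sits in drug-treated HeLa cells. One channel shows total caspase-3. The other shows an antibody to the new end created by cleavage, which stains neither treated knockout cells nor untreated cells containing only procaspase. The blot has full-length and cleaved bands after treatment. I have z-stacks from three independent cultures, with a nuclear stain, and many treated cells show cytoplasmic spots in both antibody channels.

What would my claim of cleavage rest on? Paired antibodies can mislead when one recognizes every form, the other recognizes a piece lost during processing, and missing signal is read as removal of that piece. Fixed precursor might simply have that epitope buried. With such a pair, I would need to see whether cells without cleaved protein gave the same mismatch before naming an isoform.

Here the second antibody binds the end that cleavage creates. It leaves procaspase-only cells blank, and the treated knockout shows that its signal depends on caspase-3. I am detecting the product directly, and a buried precursor epitope could not generate that signal. The ordinary reading holds.

I'll outline cells and nuclei, subtract background, and set one threshold from the negative controls. Then I'll measure cleaved-caspase intensity in the nucleus, the spots and the remaining cytoplasm, using the total channel for context. After averaging within each culture, I'll summarize the three means and report the positive spots as containing cleaved caspase-3.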